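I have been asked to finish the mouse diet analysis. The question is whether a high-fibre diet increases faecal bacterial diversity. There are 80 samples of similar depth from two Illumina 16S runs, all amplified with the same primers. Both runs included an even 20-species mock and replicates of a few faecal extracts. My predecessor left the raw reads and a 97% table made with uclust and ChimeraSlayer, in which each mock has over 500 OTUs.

Forcing the mocks down to 20 with a higher cutoff would look reassuring, but their members are all abundant, and many gut organisms are rare. A harsh filter could cost about half the observed faecal richness. The pipeline deserves attention first, because uclust can leave hundreds of false OTUs, and ChimeraSlayer can miss chimeras with similar or multiple parents.

1. I'll clear out PhiX and other non-16S reads before any clustering or chimera checking.

2. I'll discard OTUs seen only once or twice in the entire dataset.

3. My provisional minimum will be 0.00005 × total reads. Across 80 samples, that requires an OTU confined to one sample to make up 0.4% of it.

4. With diets concealed, I'll tabulate surviving OTUs in every sample and mock at 0.001%, 0.0025%, 0.005%, 0.01% and 0.02%. I'll stay at 0.005% unless credible OTUs abundant in a few mice are lost, in which case I'll lower it.

5. I'll look for all 20 mock members and match segments of the surplus sequences to their references. Mosaics point to chimeras, and matches to mouse libraries point to contamination. If a several-fold excess remains, as I expect, I'll follow up the contamination and repeat these steps for all libraries with UPARSE. Mothur or a denoiser would also serve. Anything left after UPARSE makes me suspect cross-contamination.

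6. I'll estimate leakage from the fraction of foreign reads in the mocks. That is a total rate, which I can't use as a per-OTU threshold. A whole-table filter won't remove spillover from abundant OTUs, so trace detections stay doubtful.

7. I'll rarefy to one depth and see whether the diet effect holds across cutoffs, comparing only identically processed samples.

The 0.005% value is only a convention, and labs disagree about whether light filtering is enough. The mocks and repeated extracts let me check consistency between our runs. True richness remains unknown, so my conclusion will be relative.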